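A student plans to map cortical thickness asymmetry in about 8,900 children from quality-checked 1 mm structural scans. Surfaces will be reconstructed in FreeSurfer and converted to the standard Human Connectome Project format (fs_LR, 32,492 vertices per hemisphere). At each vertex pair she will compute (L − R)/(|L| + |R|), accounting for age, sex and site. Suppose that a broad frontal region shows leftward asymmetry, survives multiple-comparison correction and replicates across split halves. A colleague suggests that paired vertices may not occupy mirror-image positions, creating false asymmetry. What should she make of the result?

FreeSurfer aligns each hemisphere to a template by its folding pattern. The fs_LR format then places both hemispheres on a mesh built specifically for left-right correspondence, so the same vertex number marks geographically matching cortex on each side.

Matching is imperfect in individual children, so could the remaining error explain her result? Random mismatches largely average out across 8,900 scans. A systematic offset would persist and even replicate across split halves, but consider its shape. Shifting one map by a few millimetres compares thicker gyral cortex with thinner sulcal cortex on one side of a fold, and does the reverse on the other. That produces narrow, alternating leftward and rightward bands. To create one sign across a broad frontal region, the offset would have to be large or coincide with a steep, sustained thickness gradient, and neither is plausible here.

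She should therefore report that measured cortical thickness in this frontal region is, on average, greater on the left, giving the size of the asymmetry and its confidence interval.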